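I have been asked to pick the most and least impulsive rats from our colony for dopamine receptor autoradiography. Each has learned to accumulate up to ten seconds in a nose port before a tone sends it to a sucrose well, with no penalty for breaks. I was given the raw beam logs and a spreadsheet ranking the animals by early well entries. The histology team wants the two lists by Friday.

The receptor comparison depends on this ranking, which counts only responses carried through to the well. Pulling out early and quickly returning is several times more frequent, so I could be labeling impulsive rats as patient.

I will recover those aborted responses from the logs, dropping beam flicker and prolonged departures. Then I will calculate aborted and completed responses per trial, separately for short and long holds, and select on both, watching long holds especially. Neither measure is proven always better, so I will check where the rankings disagree before anyone cuts tissue.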